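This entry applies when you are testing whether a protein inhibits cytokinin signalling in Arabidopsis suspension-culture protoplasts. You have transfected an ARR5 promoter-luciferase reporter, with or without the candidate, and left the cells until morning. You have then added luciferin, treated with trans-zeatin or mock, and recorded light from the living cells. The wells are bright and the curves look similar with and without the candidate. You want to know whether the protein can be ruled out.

Ruling it out now could discard a real inhibitor, because this assay leaves almost no response to inhibit. An overnight rest raises basal light and masks most of the induction, presumably through accumulated luciferase. Luciferin equilibration cannot be relied on to correct that. Endogenous B-type response regulators also appear limiting, so even fresh cells respond weakly. Repeat the experiment with a six-hour start and co-expressed ARR2, which enlarges the hormone-specific signal roughly seven- to thirtyfold.

1. Prepare four to six replicate transfections at about 25 °C. Give about 200,000 protoplasts 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate, equalising total DNA.
2. Include reporter alone, ARR2 without candidate, and candidate without ARR2. Pair ARR2 with ARR22 as an inhibited control, and with non-phosphorylatable ARR22 as an inactive control.
3. Six hours after transfection, divide each sample between two wells, add D-luciferin to 200 µM and read every five minutes.
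4. At hour seven, add trans-zeatin to 1 µM or mock. Read until hour seventeen. ARR2 should give a large rise that wild-type ARR22 blocks.
5. Take the pretreatment area under the curve (AUC) as basal activity. From post-treatment readings, calculate S = AUC(zeatin) − AUC(mock). Inhibition is 1 − S(ARR2 plus candidate)/S(ARR2). Ratios of total light understate it.
6. Confirm protein expression, and normalise to co-transfected GFP if transfection varies.
7. Test hits against constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.

The timings come from one dark-grown culture. Before screening, compare starts from six to eight hours and ARR2 doses of 0.5–2 µg, choosing the largest S relative to scatter. The evidence mainly concerns strong inhibitors, and excess ARR2 might hide weak ones, so titrate ARR22 to check that partial inhibition is visible.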